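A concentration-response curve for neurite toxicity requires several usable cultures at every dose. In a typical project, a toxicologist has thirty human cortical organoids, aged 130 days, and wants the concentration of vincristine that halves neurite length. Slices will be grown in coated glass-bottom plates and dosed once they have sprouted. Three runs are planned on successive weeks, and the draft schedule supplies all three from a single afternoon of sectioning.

Slices of mature brain organoids attach best when freshly cut, and days spent floating can leave them unable to grip glass. The draft schedule could therefore leave the second and third runs with no neurites to measure.

Divide the intact organoids among the runs instead, and section each group on its own plating day, about five days before dosing. Have the wells ready, coated with poly-D-lysine followed by Matrigel. Cut at 200–250 µm, rest the slices in the incubator for just 1–3 hours, and plate them straight away. The organoids that wait may develop more central necrosis. Accept this, since the core usually falls away and the surviving ring can still attach and grow.

Confirm attachment at the two-day medium change. After treatment, measure only processes that stain as neuronal, because astrocytes also grow out. Express lengths relative to each run's vehicle controls and fit the curve.

No exact limit on floating time is established. If storage seems unavoidable, first test stored slices against same-day slices of that batch.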